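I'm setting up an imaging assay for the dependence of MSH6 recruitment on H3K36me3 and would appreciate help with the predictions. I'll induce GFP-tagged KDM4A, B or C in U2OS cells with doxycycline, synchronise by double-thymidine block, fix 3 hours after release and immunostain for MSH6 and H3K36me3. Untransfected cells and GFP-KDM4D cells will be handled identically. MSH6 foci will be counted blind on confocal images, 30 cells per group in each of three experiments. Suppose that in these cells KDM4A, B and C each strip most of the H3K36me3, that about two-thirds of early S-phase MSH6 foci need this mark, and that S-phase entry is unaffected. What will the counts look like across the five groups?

Let's start with what each enzyme removes. KDM4A, B and C act on both H3K9me3 and H3K36me3, whereas KDM4D acts on H3K9me3 and spares H3K36me3. MSH6 binds H3K36me3 through its PWWP domain, and three hours after release we should be in the earlier part of S phase, when that recruitment matters.

Now we can split the foci into two pools. If we call the untransfected count 100, about 33 are independent of the mark and 67 need it. Complete removal would leave 33. If we strip 80 to 90% of the mark and dependent foci fall roughly in proportion, we keep another 7 to 13, giving about 40 to 47.

We should ask whether heavy overexpression could mislead us. It would matter if we were claiming that the levels found in tumours do the same thing, but here the enzymes are tools for removing a mark. To confound us, excess protein would have to disrupt MSH6 foci by another route, and about as strongly as losing the mark does. KDM4D gives us a related GFP fusion with the same induction and with H3K9me3 loss, so at comparable expression a general effect should show up there too. That makes overexpression an unlikely explanation for a drop confined to A, B and C. Having fewer cells in S phase could also lower the counts, but we have taken entry to be unaffected.

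So we expect two high groups and three low ones. Untransfected and GFP-KDM4D cells should have similar counts and retain H3K36me3 staining. GFP-positive KDM4A, B and C cells should each show weak H3K36me3 and roughly a third to a half as many foci, with no predicted ranking among them. If the controls averaged 30 foci per nucleus, for example, we would expect about 10 to 15 in those three groups.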